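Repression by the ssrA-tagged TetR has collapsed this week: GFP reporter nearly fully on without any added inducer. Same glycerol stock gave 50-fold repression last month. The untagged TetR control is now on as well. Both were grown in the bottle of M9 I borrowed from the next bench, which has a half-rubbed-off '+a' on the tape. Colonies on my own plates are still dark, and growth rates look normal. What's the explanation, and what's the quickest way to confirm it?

The borrowed M9 very likely contains anhydrotetracycline, and the '+a' is what remains of '+aTc'. That would release both versions of TetR without affecting growth. Failure of the untagged control argues against an ssrA problem, and the dark colonies on your own plates suggest that the strains are fine.

Ask the bottle's owner first, as that may settle it in a minute. Then confirm with a medium swap:

1. Pick dark colonies of both strains from your plates. Avoid the induced cultures, which will carry over GFP and inducer.
2. Split each between the borrowed M9, fresh M9, and fresh M9 with 100 ng/ml aTc, using your usual carbon source, supplements and antibiotics.
3. Grow for four to six hours, or overnight if they start slowly, and read GFP per OD against a blank of each medium.

If it is the bottle, both strains will be dark in fresh M9 and bright in the other two. That shows the medium is responsible, although only the owner can tell you exactly what went in. The 'a' could also mean arabinose, amino acids or ampicillin, but none should normally switch off TetR unless your circuit has a part that responds to it.

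If the cells are bright in fresh M9 too, replace any shared supplements and use new plasticware, since a few ng/ml of aTc can induce. Should that fail, restreak from the glycerol, compare with liquid medium matching your plates, and check the TetR plasmid and its selection.

Repeat this week's measurements from dark colonies in your own M9, and relabel the bottle before it catches someone else.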